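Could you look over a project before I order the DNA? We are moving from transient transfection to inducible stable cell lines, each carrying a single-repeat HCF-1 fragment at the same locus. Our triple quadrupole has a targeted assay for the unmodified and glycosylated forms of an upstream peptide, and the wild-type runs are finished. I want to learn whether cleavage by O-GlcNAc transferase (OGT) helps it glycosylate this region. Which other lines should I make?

Most people would first replace the cleavage-site glutamate with glutamine. That stops cutting, but OGT still docks, and it binds more tightly without the glutamate. Upstream glycosylation can then fall, probably because the enzyme is stuck on the repeat. A targeted assay would measure that drop precisely without revealing its cause. Build your comparison around loss of docking instead.

1. Make your principal line with alanines replacing repeat threonines 17, 19, 21 and 22. Preserve glutamate 10. The upstream region recruits OGT for itself, so it should remain accessible.

2. Make a confirming line without the repeat. Add the glutamine line only as a trapping comparison.

3. Check that every design yields your monitored peptide. If you rely on engineered lysines, carry them through all lines and show that they disturb neither cutting nor total glycosylation.

4. Blot for loss of cleavage, then compare OGT binding in pull-downs containing UDP-GlcNAc. Leaving it out or substituting UDP conceals the glutamine mutant's stronger binding.

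5. Separate wild-type precursor from product on a gel, and inject their digests individually alongside the mutants. Express each glycoform's area as a fraction of the summed areas for that peptide, counting the sugar-free form.

6. Read the lines as a set. When precursor, product, docking mutant and deletion agree, cleavage has little influence, and a decrease restricted to the glutamine line comes from the mutation. When the docking mutant and deletion move together, either cleavage or recruitment through the repeat could be responsible.

Tighter binding is known in vitro, but trapping inside cells is an inference resting on sparse data from overexpressed fragments. Its effect at your expression level is unknown. Run independent inductions to establish your variation, and monitor a second upstream peptide if you can.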